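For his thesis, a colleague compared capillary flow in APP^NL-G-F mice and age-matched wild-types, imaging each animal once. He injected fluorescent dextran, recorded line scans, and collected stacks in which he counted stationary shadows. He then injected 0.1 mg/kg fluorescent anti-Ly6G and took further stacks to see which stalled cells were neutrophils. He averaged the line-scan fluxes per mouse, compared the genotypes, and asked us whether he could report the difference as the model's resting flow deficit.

He can. The thing to look for in this kind of experiment is whether anti-Ly6G was circulating when flow was measured. Even a labelling dose can lift flow in amyloid mice, probably by reducing neutrophil adhesion, while doing little in wild-types. That would shrink the gap between them. Here, however, the line scans and stall counts came before the antibody, and no mouse had an earlier session. The injection cannot have changed those recordings.

His ordinary analysis should go ahead as follows.

1. Apply the same vessel selection and scan quality rules to both genotypes, with the scorer blind to group.
2. Average flux within each mouse, as he has done, because capillaries from one animal are not independent replicates.
3. Calculate the fractional deficit as 1 − (mean model flux)/(mean wild-type flux).
4. Compare the mouse averages with Welch's t-test, and obtain a confidence interval for the deficit by resampling mice within each genotype.
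5. Divide stalled capillaries by capillaries examined in each animal's first stacks, and compare the genotypes with the mouse again as the unit.
6. Use the later stacks for cell identity, as he intended. Stall frequencies and durations should continue to come from the first stacks.
7. State the order of injections and recordings in the methods.

The antibody's effect at this dose rests on little evidence, and other laboratories' results are mixed. If he ever wants to use flow recorded after labelling, he should check it by following both genotypes before and after antibody or vehicle. His present result needs neither that experiment nor a correction, and it can go into the thesis as the resting deficit.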